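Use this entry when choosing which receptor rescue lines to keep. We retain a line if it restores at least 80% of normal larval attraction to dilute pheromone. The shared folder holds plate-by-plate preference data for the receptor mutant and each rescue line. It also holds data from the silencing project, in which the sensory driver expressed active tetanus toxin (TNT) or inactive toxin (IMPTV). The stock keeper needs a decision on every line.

The decision depends most on the value used for normal attraction. IMPTV expression can itself reduce attraction to a level between non-expressing and silenced larvae. Dividing by that score could let a poor rescue pass.

1. Set the dose from a dose-response curve in non-expressing larvae. Attraction can peak at low doses, and very high doses can make neutral compounds attractive.
2. Breed baseline larvae carrying UAS-TNT and the driver's empty landing site. They express neither toxin, so they define normal attraction.
3. Test them alongside the IMPTV, TNT, mutant and rescue groups in matched backgrounds, so that scores are comparable. Include driver-only larvae to detect GAL4 effects.
4. Calculate (stimulus time − control time)/total time. Use plates as replicates, since larvae on a plate share conditions. Call the baseline, IMPTV and TNT means B, I and T.
5. Obtain Tukey confidence intervals to separate the losses. B − T is the whole deficit, B − I is the loss without cleavage, and I − T is the added loss from synaptic block, assuming comparable expression.
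6. Read the pattern. Silencing explains the deficit if B − I is small with a narrow interval and both groups exceed T. Nonsignificance alone is insufficient. B > I > T means part of the loss may be nonspecific, while similarly reduced I and T prevent attribution to silencing.
7. If I is low, test UAS-IMPTV without the driver. A deficit there suggests the insertion, leaky expression or background. Confirm the neurons' role with another silencer or cell-specific rescue.
8. For each rescue mean R, calculate 100 × R/B with a confidence interval and compare it with 80%. Retest borderline lines.
9. If B is missing, postpone approval, because percentages based on I may be inflated. No general correction exists, so measure B − I for each driver, stimulus and dose.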